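A tube of frozen rabbit antibodies makes a tempting benchmark for a new vaccine. Yet cohorts given an identical vaccine can differ in antibody potency, for unknown reasons, so comparing against the archive can invent or conceal an improvement.

Likewise, fluorescent signals of fusion between two sets of artificial vesicles can be reproducibly strong with one labeling arrangement and weak with the reverse, possibly in part because dyes move without fusion. In both cases, replication leaves an important condition untouched.

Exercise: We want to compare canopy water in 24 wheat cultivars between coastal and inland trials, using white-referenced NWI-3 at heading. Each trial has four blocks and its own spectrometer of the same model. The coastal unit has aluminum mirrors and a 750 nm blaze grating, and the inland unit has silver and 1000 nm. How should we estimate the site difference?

Solution: The equipment is constant within each group and changes between them, so its contribution enters the difference but not the standard error. Like a cohort or labeling arrangement, each spectrometer marks all its replicates alike, and either site could falsely appear drier.

White referencing can leave an offset between optical configurations at 970 nm, possibly because stray light and dark signal matter more where silicon detectors are weak. First measure the same wet and dry plots simultaneously with both units, matching geometry, panel and smoothing. Add the mean coastal-minus-inland instrument difference to the inland values, or use Deming regression if differences trend with the index. Validate on held-out plots, then report the corrected site difference with calibration uncertainty included.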